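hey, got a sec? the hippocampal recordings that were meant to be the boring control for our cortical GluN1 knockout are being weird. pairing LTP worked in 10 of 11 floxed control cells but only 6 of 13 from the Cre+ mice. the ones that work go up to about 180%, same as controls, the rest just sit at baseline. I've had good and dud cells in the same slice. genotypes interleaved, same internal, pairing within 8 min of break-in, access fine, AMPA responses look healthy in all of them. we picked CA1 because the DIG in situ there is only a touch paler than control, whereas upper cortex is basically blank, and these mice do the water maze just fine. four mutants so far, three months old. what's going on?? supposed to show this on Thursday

My bet is mosaic GluN1 deletion in CA1: cells that lost it can't potentiate, while their neighbors are normal. A saturating DIG stain in that packed layer could hide even half being negative, and the spared cells could support the water maze.

Before Thursday, measure NMDA/AMPA ratios at +40 and minus 70 mV in 10 to 15 cells per genotype, checking after pairing where possible. Score each cell, since averages hide mosaicism. Duds should have nothing left in 20 µM NBQX, while essentially all controls keep a slow current that 50 µM D-AP5 abolishes. If it's intact in duds, try stronger pairing to test for a raised threshold. Also inspect your in situ at high power for blank pyramidal cells, and check whether every mutant had duds.

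Show individual cells by mouse, plus the fraction lacking NMDA current with a confidence interval. Call it suspected partial CA1 deletion, preliminary at four mice. CA1 can't serve as your unaffected control yet. Younger mice may be cleaner, since recombination can spread with age.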